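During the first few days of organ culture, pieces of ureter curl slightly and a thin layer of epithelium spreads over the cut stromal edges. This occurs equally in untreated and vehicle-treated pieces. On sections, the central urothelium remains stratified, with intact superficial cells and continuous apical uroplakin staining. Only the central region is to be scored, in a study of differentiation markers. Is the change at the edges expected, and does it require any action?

Yes, this is expected, and it needs no corrective action. Cutting the tissue triggers a normal wound response in which urothelial cells migrate over the exposed stroma. The slight curling comes from elastic recoil and contraction of the stroma and smooth muscle. Both changes occur equally in untreated and vehicle-treated pieces, so there is no sign of a vehicle effect, and the stratification, intact superficial cells and continuous apical uroplakin show that the region you intend to score is well preserved.

Carry on with central scoring, and write down the boundary before comparing groups. A reasonable starting rule is to exclude the outgrowth and about 0.5 mm inward from each original cut edge. Check on a few control sections that this clears the zone of thinner epithelium, then apply it to every piece, ideally blind to treatment. The migrating cells are usually flatter and less differentiated, and the epithelium just behind them may be more proliferative, so weak uroplakin or extra Ki-67 near the margin is unsurprising.

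The main practical consequence of curling is at embedding, because an oblique section can make the urothelium look thicker and distort the apparent distribution of markers. Bisect each piece through its centre after fixation and embed it cut face down, so that sections run perpendicular to the surface. If a piece will not lie flat, fix it on filter paper with the stromal side down, avoiding pressure on the fragile superficial cells. There is no need to pin or trim the living tissue, and trimming would simply create a fresh wound.

For the methods, it is enough to state that epithelial outgrowth occurred at the cut edges and that scoring was restricted to a predefined central region.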